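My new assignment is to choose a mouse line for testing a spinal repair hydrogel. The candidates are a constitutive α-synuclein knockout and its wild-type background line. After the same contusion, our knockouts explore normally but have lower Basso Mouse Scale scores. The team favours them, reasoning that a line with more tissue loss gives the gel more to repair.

I cannot assume they have lost more tissue. Such mice can fall around two points behind while keeping more axons, probably because their stepping circuits receive too little dopamine drive. Before choosing, I will have both lines scored blind, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and repeat the scoring at 15 minutes. A passing improvement unique to knockouts, with no rise in activity, would suggest that part of their deficit needs no structural repair. This approach is lightly tested, so I will also run vehicle groups and count axons.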